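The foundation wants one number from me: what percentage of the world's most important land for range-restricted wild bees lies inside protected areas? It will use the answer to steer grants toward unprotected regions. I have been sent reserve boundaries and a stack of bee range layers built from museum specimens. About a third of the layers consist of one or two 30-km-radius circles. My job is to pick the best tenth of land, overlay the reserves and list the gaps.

My percentage depends on outlining the right land. Those circles mostly understate ranges, so weighting by inverse area would have me measuring how well collecting sites are protected. Before any overlay, I will score cells by summing 1/(range area + c), starting with c = 60,000 km². Anything near one circle's area is too weak, and this is about twenty. Since the value is unvalidated, I will try widely spaced constants from zero to 120,000 and keep the smallest that fades isolated specks while retaining well-documented small centers. Then I can calculate coverage.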